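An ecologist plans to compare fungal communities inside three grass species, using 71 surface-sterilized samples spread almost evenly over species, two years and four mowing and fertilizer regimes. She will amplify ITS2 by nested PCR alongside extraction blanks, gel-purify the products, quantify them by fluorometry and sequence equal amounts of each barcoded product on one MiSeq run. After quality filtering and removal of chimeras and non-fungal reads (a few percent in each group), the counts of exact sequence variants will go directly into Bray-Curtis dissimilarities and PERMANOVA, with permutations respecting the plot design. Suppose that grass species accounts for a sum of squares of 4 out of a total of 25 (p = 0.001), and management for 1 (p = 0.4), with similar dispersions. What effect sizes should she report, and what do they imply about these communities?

Let's start with the arithmetic. The PERMANOVA effect size is each term's sum of squares divided by the total, so we get 4/25 = 0.16 for grass species and 1/25 = 0.04 for management. We can compare those with what arbitrary labels would explain. With 71 samples we have 70 degrees of freedom, so three species would capture roughly 2/70, or 3%, by chance, and four regimes roughly 3/70, or 4%. Species is well above that level, while management sits right on it.

Before interpreting this, we should ask about sequencing depth, because Bray-Curtis on raw counts treats a difference in read totals as a difference in community. If one grass consistently gave twice as many reads, identical communities would have a dissimilarity of one third, which could create a sizeable species effect. But what would produce that here? She pools equal amounts of purified product on one run, which largely breaks the link between fungal biomass or PCR yield and read number. Plant reads could restore a host bias, but the losses are only a few percent in each group, giving dissimilarities of roughly 0.01 to 0.02. A total sum of squares of 25 implies typical dissimilarities of around 0.85, so that is negligible. The remaining pooling scatter should mostly add noise unrelated to the groups. With a nearly balanced design and similar dispersions, we also have little reason to blame unequal spread.

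She should report R² = 0.16 (p = 0.001) for grass species and R² = 0.04 (p = 0.4) for management. Host species is associated with a clear but moderate difference in fungal composition, while management has no detectable effect, although a small one remains possible. The other 80% of the variation lies with year, plots, any interactions, individual samples and measurement noise, so host identity shapes these communities without accounting for most of their variation.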